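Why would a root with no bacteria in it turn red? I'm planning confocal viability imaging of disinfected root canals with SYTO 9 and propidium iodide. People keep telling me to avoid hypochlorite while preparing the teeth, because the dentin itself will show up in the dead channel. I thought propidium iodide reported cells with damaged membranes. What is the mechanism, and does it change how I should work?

Extracted human root dentin prepared with NaOCl and EDTA does fluoresce red after staining without any inoculation, and frequent NaOCl use makes it stronger. That light raises red/total fluorescence just as dead cells would.

The mechanism is unsettled. NaOCl dissolves organic material and EDTA chelates calcium, so one possibility is a porous matrix that holds dye. The alternatives are autofluorescence of treated dentin, or exposed native nucleic acids binding propidium iodide. If you are curious, compare uninfected, EDTA-prepared dentin with and without NaOCl, before and after staining, at fixed settings. Extra red before staining points to autofluorescence, whereas extra red only afterward points to dye binding.

Your protocol is the same under all three explanations. Use saline between files, clear the smear layer with sonically activated 17% EDTA, and finish with ultrapure water. Bacteria still colonize this dentin. Then put uninfected roots through every treatment, expecting background in the NaOCl groups. Try those roots first as a way to estimate and exclude it, and confirm killing by culture where it cannot be told from cells.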